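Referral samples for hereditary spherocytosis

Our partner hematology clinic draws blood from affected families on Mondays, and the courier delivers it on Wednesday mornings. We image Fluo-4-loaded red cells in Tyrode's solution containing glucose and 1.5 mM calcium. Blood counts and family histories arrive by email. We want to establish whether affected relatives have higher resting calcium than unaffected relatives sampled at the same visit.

1. Send the clinic citrate-phosphate-dextrose-adenine (CPDA) tubes to fill completely. In unrefrigerated heparin or EDTA, cells starve, grow leaky and read falsely high by Wednesday. Citrate's calcium binding scarcely shifts the starting signal.
2. Have all relatives' tubes chilled immediately and shipped together at 4°C, clear of the ice packs. Conserving energy and membranes seems more valuable than keeping pumps active en route.
3. Before accepting referrals, confirm that 48-hour readings stay close to fresh ones for patients and controls. Not every lab finds this protection, and spherocytes may decline sooner.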